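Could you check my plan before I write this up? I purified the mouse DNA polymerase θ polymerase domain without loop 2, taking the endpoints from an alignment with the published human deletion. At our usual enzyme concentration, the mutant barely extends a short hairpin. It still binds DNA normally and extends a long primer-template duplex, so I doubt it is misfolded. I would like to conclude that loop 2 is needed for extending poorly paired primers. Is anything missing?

You first need to separate the loop from its hinges. The customary deletion can remove a boundary arginine that contacts the primer, and losing that residue alone could explain your gel. Your controls cannot exclude this. DNA can bind without being positioned properly, and a long duplex may tolerate a missing contact that a hairpin needs.

Map both endpoints onto a DNA-bound Pol θ structure and locate that arginine in your protein. Then make three constructs together:

1. Delete only the disordered interior, sparing every DNA contact.
2. Restore only the arginine to your current deletion.
3. Change the arginine to alanine in the intact domain.

Titrate these, wild type and your original deletion over a thousandfold range on the hairpin, and compare the amounts giving equal extension.

If the first two are active and the third is impaired, the defect belongs to the hinge. If deletions that spare the hinges still impair a folded enzyme, the body probably contributes. Evidence for this rescue is narrow, so let your own constructs decide for mouse, and limit your claim to hairpin extension.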